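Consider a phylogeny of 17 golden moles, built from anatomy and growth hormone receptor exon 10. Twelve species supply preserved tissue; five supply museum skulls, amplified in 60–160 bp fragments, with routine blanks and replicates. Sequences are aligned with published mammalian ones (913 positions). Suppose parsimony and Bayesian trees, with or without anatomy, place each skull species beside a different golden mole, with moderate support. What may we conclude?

Let's follow a skull from the drawer to the alignment. Handling adds human DNA, animal glue can add cattle or rabbit DNA, and serum albumin, if used in the PCR, can carry bovine traces. Short amplicons could pick up any of these. But we have other mammals in the alignment, so a foreign sequence would fall outside the golden moles. A partly foreign sequence would tend to give a long branch or draw affected skulls together. We see each skull nested beside a golden mole even without anatomy, so this explanation fits poorly.

Next we consider boiling, bleaching and storage, which fragment DNA and damage bases. To create these pairings, errors would have to match the distinguishing substitutions of five different relatives and recur in replicates. Scattered damage is much likelier to lengthen terminal branches and weaken support.

What about tubes and benches carrying DNA from our preserved golden moles? That could put a skull inside the family, but we would need five different donors, each consistently contaminating one skull while sparing the blanks. That is unlikely, and we can readily see in the existing alignment whether any skull merely duplicates its neighbour.

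We may therefore treat the skull sequences as authentic and their placements as reasonable, moderately supported hypotheses of relationship. Agreement without anatomy shows that morphology is not forcing the result. Our molecular evidence remains one short gene segment, so firm sister relationships or taxonomic changes would need further loci.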